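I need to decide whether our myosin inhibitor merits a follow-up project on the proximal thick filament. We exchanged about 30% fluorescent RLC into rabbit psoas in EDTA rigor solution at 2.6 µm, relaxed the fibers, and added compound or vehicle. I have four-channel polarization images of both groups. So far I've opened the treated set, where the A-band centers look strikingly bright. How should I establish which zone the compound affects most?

A quick reading would name the P-zone as the target and could commit your project to a pattern created before dosing. During exchange, about 0.2 µm on either side of the M-line was free of overlap. RLC tends to incorporate best there, with accessibility apparently outweighing any loosening on strained cross-bridges.

Open the vehicle images first, as they should have bright centers too. Experience across labs is mixed, so this is an essential check.

Next, measure your point spread function (PSF). Fit each group's total intensity with blurred zonal densities, ρ, starting nonspecific binding at 10%, and compare with uniform labeling.

Convert the four channels to P2 = (3⟨cos²θ⟩ − 1)/2, where θ is the probe's angle to the filament. Recover zonal values by fitting the convolution ratio observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ]. Then calculate treated minus vehicle P2 in each zone.

Pursue the proximal project if that difference is clearly greatest in the P-zone under both fitted and uniform densities. This locates the structural response, while locating binding would take separate work.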